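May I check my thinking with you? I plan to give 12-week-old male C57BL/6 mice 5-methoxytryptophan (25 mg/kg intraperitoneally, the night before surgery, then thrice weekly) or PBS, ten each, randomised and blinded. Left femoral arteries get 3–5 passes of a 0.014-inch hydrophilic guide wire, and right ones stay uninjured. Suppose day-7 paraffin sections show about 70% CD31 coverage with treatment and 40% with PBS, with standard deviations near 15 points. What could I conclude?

Your stain reports CD31 along the lumen, so the first question is whether that signal is endothelium. Platelets and leukocytes also carry CD31 and stick to denuded artery. However, the platelet carpet is most prominent early after injury, and these cells generally look granular or rounded, unlike the strong, thin, nucleated lining in your uninjured arteries. Without regrowth, you would expect a largely negative surface with patchy deposits. To explain your difference, treatment would have to coat an extra 30% of the circumference with convincing imitations of endothelium. That is unlikely, particularly as an anti-inflammatory compound should, if anything, reduce adhesion. ERG staining on adjacent sections would confirm the identity.

Because dosing starts before surgery, I also considered whether treated arteries might simply lose less endothelium. A 0.014-inch wire is about 0.36 mm across, enough to distend a mouse femoral artery, and three to five passes should strip it mechanically. One prior dose is unlikely to spare anything like 30% of the lining, and randomisation and blinding guard against systematically gentler surgery.

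Paraffin processing could hide signal by detaching endothelium or weakening the antigen, but it would have to do so preferentially in the PBS group. Near-continuous staining of the right arteries in both groups would make that implausible, and would also argue against a simple treatment effect on CD31 detectability.

You could reasonably conclude that 5-methoxytryptophan improves re-endothelialisation at day 7 after wire injury in these male mice. With ten animals per group and sections taken at matched positions, the difference is 30 percentage points, with a 95% confidence interval of roughly 16 to 44. The result would not tell you whether migration, proliferation or survival is responsible, or whether the new lining functions normally and limits later neointima, but your main reading would stand.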